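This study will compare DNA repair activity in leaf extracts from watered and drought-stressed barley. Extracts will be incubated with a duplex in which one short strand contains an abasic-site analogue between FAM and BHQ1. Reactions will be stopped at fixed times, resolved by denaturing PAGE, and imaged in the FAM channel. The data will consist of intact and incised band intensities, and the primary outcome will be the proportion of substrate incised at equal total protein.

Each gel will include equimolar intact and fully incised standards. Their background-subtracted signal ratio, incised to intact, will define f. Incision will be reported as P/(P + fS), where P and S are the sample's incised and intact signals.

Factors from FRET distances or solution readings will be excluded because they can severely understate incision. Denaturing PAGE can abolish most BHQ1 quenching, probably by modifying the quencher, so intact strands may exceed half the product's molar brightness. Evidence across probes is limited, so we will verify that P + fS stays constant at equal loading.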